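On a western blot of cells given the inhibitor CHIR99021, the total GSK3β band can fade, although nobody knows why. If it halves while the phosphorylated band holds steady, their ratio doubles without any extra phosphorylated protein. A normalised value can thus change entirely through its denominator.

Exercise.

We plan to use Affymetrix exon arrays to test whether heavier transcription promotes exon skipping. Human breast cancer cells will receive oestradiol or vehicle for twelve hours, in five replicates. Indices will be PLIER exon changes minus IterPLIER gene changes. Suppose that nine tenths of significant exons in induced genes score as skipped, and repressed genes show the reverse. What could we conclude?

Solution. We could conclude nothing yet about transcription and splicing. The exon stands where the phosphorylated band stood, and the gene estimate stands for total protein. IterPLIER magnifies expression changes relative to PLIER. If an exon rises by 1.0 log2 unit and its gene is estimated to rise by 1.4, the index reads −0.4 with no splicing change. Repression reverses the sign, so the method alone predicts the supposed result.

On the blot the denominator really falls, whereas here its excess movement can be removed by reanalysis. Rebuild both sets of signals with RMA and plot the index against gene fold change. If the slope disappears, it was a summarisation artefact. If it persists, measure exon inclusion by RT-PCR before claiming a biological link.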